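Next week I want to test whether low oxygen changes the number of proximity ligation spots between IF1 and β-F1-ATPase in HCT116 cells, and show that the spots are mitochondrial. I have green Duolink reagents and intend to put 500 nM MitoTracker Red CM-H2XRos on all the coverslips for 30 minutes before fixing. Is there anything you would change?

I would leave the dye off the coverslips you count. Experience with those reagents is that loaded cells show fewer spots, though the amount is unknown and differences in imaging depth may contribute. Parallel sets are a sensible precaution, even without proof that they improve counts. Seed two per oxygen level and process them together. For the unstained set, project whole-cell z-stacks, apply one threshold from dye-free negative controls, and divide spots by nuclei. Stain the other as planned, and use its single planes to show that the spots sit on mitochondria.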